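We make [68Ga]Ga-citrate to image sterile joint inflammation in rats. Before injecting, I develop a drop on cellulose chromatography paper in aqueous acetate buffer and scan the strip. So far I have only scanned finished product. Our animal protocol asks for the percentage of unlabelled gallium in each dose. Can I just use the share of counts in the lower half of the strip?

Best answer: Unlabelled gallium does not always travel as a single spot. With cellulose and aqueous acetate, part can remain around Rf 0.2 while the rest reaches 0.95, exactly where gallium citrate runs. Your lower half would miss that second portion, making the dose look purer than it is.

Replace the cellulose with iTLC-SG, and develop it in 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid per 100 mL water. Expect unlabelled gallium around 0.1 and the citrate around 0.9. Not every laboratory sees the same behaviour, so run generator eluate and product separately before your next imaging day. The eluate must show a single peak near the origin and nothing where the product runs.

Then divide the scan at about 0.5 and correct for background and decay. The lower region's share of total counts represents free gallium plus any colloid. To find how much is colloid, develop another iTLC-SG strip in acid-citrate-dextrose solution A. Both soluble forms move to the front, so take the percentage left at the origin.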